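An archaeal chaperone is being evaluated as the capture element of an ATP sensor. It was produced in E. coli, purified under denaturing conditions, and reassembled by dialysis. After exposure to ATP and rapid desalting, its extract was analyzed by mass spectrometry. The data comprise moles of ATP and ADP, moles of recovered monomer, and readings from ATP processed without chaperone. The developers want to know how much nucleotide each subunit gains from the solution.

Start by tracing each molecule in the extract to its source. Let r be the reagent background, c the free nucleotide that escapes desalting, and g the gain per monomer. We also need b, the amount per monomer inherited from the host, because denaturation and dialysis do not guarantee its removal. With m₁ moles of monomer recovered, either nucleotide gives:

Chaperone with ATP: S = r + c + m₁(b + g).

ATP alone: A = r + c.

Thus (S − A)/m₁ = b + g. The usual subtraction overstates the gain by b, and varying the protein amount cannot separate the terms, since both scale with it. We need two more identically processed samples:

The same batch without ATP: P = r + m₂b.

Buffer alone: B = r.

It follows that b = (P − B)/m₂, and so:

g = (S − A)/m₁ − (P − B)/m₂.

Report the total, b, and g, accepting a gain only beyond replicate uncertainty. Sparse evidence suggests that b is small, so it matters mainly when g is also small. Measure it for each preparation. Dissociation during desalting lowers the occupancies, and replacement of host nucleotide is invisible in g unless the added ATP is distinctly labeled.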